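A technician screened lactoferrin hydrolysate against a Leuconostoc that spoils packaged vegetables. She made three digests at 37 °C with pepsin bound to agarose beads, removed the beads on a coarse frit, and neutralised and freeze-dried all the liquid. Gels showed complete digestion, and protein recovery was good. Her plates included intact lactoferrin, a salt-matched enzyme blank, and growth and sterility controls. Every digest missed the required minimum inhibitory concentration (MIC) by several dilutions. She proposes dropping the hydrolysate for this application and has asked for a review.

Her reading is sound. A weak lactoferrin digest deserves a second chance when pepsin has been stopped by heating, typically at 80 °C for 15 minutes. That treatment can remove much of the mixture's activity even though lactoferricin itself survives. Here the enzyme left with the beads, and the digest never went through a hot step. There is no heat loss to recover, so comparing ways of stopping the reaction would add nothing to this decision.

The review can follow the normal course.

1. Confirm what was tested. The gels show that the protein was digested, and a coarse frit retains beads without sorting peptides by size. Together with the good recovery, this means the sample fairly represents the whole hydrolysate.
2. Read the controls. The sterile wells should be clear, and the organism should grow normally both in plain broth and with the enzyme blank.
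3. Check the arithmetic. Concentrations should be expressed as starting protein, on the same basis as the project's requirement.
4. Check the endpoint. Each MIC should be the lowest concentration reaching the agreed level of inhibition, with the same definition used for every sample and for the cut-off.
5. Compare the shortfall with assay noise. One twofold dilution would be inconclusive, but several dilutions in each of three independent digests is a clear miss.
6. Judge intact lactoferrin separately from its own wells, since it can be as potent as its digests or more so.

Provided those routine checks are in order, sign off her recommendation and move to the next candidate. The record should say that this hydrolysate was insufficiently active against this isolate in broth. Susceptibility differs widely between species, so the result is unsurprising and does not settle whether the material could work against another organism.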